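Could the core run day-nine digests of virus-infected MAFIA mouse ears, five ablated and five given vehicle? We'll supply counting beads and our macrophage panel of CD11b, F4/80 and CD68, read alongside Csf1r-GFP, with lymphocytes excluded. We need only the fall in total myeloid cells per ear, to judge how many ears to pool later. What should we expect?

A panel named for one cell type can capture others in unfamiliar conditions, which misleads whenever the total is assigned to that type. Reprogrammed rat fat cells, for instance, can display a myelin-cell marker without fully converting. Your ears will contain late-arriving Ly6G+ cells, probably not from monocytes, that can look mononuclear and express GFP, F4/80 and CD68. A claim about macrophages would therefore require Ly6G/Ly6C staining.

Both populations are CD11b+ myeloid cells, however, and both belong in the total you want. Renaming them cannot change it. We'll run your panel unchanged and report bead-normalised CD11b+ counts. Plan your pooling around a loss of roughly 70–80% or more.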